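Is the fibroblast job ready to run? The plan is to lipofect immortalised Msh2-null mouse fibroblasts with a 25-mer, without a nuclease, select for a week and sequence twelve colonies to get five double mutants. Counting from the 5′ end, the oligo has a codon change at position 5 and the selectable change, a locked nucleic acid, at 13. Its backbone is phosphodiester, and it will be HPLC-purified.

Most people would ask about incomplete synthesis products, but HPLC purification should remove the bulk of those.

Still, the plan treats two changes as inseparable just because they start on one strand. When a carrier is shortened before its contents are copied, outlying information can vanish while the middle works perfectly.

Here the outlying information is the codon change. Embryonic stem cells lacking mismatch repair usually discard that part of the 5′ arm, probably by cutting internally after annealing. I can only suspect that fibroblasts do too. If so, twelve colonies would give me roughly one double mutant, despite a healthy-looking plate.

So it isn't ready. The protection known to work in stem cells is a run of three phosphorothioates starting at the outer change and heading towards the selected one. I'll specify linkages 5–6, 6–7 and 7–8 and leave the rest alone, since moving the run inward roughly halves retention and moving it to the tip loses the benefit. I'll transfect the original oligo alongside, count colonies and sequence both sets. That should show whether fibroblasts benefit, and how many colonies I need to pick.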